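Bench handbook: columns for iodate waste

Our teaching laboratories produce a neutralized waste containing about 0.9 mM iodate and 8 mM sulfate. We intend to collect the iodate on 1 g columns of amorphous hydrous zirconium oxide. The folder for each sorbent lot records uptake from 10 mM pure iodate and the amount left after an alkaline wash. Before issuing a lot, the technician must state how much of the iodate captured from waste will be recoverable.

1. Load fresh sorbent with the neutralized waste itself. This choice matters most. Strong, pure iodate leaves an alkali-resistant residue that mostly disappears with weaker, sulfate-bearing feed, possibly because sulfate occupies the sites responsible.
2. Apply no correction from the folder. Its residue is neither a constant percentage nor a constant amount per gram. Subtracting the latter could make a column that strips cleanly look useless.
3. Collect fractions until their iodate concentration C settles at the feed value C₀. With fraction volumes ΔV, the amount bound is Σ(C₀ − C)ΔV. Include negative terms, because sulfate can push iodate back off.
4. Rinse briefly, then collect 0.1 M NaOH washings until iodate is negligible. Divide the amount collected by the amount bound, expecting a value near one. Check any shortfall by assaying the solid from a duplicate column for iodine, since measurement errors can mimic retention.
5. Rinse and run 0.1 M HCl until the pH is unchanged across the bed, because acid restores uptake.
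6. Repeat several times and log cycle one separately, as new material can return less.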